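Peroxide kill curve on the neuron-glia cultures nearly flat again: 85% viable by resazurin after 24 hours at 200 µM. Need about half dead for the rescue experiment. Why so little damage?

Most likely the peroxide disappears before it does much harm. Pyruvate in the medium destroys it directly, and astrocytes clear it quickly, so your 24-hour exposure may really last minutes.

- Check the medium first. Neurobasal and many DMEM formulations contain pyruvate, and standard B-27 contains catalase. Challenge for an hour in medium without pyruvate, serum or antioxidants, then restore normal medium.
- Surviving glia may be masking dead neurons, because they can dominate the resazurin signal. Look at the neurites and count MAP2-positive or beta-III-tubulin-positive cells.
- The stock may have decayed. Use a fresh bottle and dilute in water immediately before dosing. A 10 mM solution should read about 0.44 at 240 nm in a 1 cm quartz cuvette.
- Resazurin may be plateauing, which compresses differences. Try reading at one and two hours.

To separate these, run one plate with fresh peroxide at 0, 25, 50, 100, 200, 400 and 800 µM in both your usual and the stripped-down medium. Include a Triton-killed control, read resazurin at 24 hours, then fix and stain the same wells. A shifted curve implicates the medium, while neuron loss with preserved resazurin implicates the readout.

Keep cell density and well volume fixed, since killing depends on peroxide per cell. If the midpoint still wanders, titrate tert-butyl hydroperoxide, which catalase does not readily clear.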